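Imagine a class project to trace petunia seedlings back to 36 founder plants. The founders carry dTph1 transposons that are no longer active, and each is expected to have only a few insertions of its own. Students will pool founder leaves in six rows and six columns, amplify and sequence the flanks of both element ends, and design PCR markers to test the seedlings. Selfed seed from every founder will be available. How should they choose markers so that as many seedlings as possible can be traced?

A seedling can be traced only if it inherits a marker, so each founder's few insertions are worth keeping. Write the expected reads from one end of an insertion as

reads = pool depth × template share × recovery factor.

Demanding both junctions and typical abundance assumes that recovery is roughly uniform. In maize Mutator libraries made by nested PCR, it is far from uniform. About a quarter of sites show only one end, and insertions span a several-hundredfold range. Whether amplification or alignment is to blame, those filters remove the sites from the list. However, an insertion detected in two pools usually agrees within twofold, so the recovery factor largely cancels when a site is compared with itself. This suggests using recurrence across pools as the evidence, and testing how well that carries over to petunia.

1. Take row and column samples from leaves on opposite sides of each founder. These plausibly belong to separate lineages, in which case a somatic insertion would enter only one pool.
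2. Put both ends on one coordinate. For dTph1's eight-base duplication, shift reverse-read starts seven bases left.
3. Measure the ratio between ends and the fraction of one-ended sites. Then sum the ends and divide by each pool's total reads.
4. Assign sites in exactly one row and one column to that founder, without requiring two ends, typical abundance or twofold agreement.
5. Set aside sites confined to rows or to columns, which may be somatic. Genotype those in several of both before assigning them.
6. Count the one-ended or weak calls. Test about 20 by locus-specific PCR alongside about 20 strong, two-ended calls, using several selfed progeny each to allow for segregation.

If the groups confirm at similar rates, the class should design markers from both. If the weaker group falls short, students should use only its individually confirmed members, together with the strong calls, to trace their seedlings.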